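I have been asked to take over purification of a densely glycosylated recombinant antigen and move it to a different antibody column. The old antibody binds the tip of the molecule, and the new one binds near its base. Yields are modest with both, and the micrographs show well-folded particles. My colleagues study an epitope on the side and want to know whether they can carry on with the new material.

My instinct is to say yes, since neither antibody touches their epitope. But a column keeps whole molecules, with all their glycans, so choosing at the tip can change what is accessible on the side. Micrographs would miss that.

I will split a single harvest across both columns and a less selective one, keeping size exclusion identical. Then I will compare binding levels for every epitope cluster by surface plasmon resonance at matched capture, treating no epitope as constant. I will pick whichever preserves their site. Our old stock could be the skewed one.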